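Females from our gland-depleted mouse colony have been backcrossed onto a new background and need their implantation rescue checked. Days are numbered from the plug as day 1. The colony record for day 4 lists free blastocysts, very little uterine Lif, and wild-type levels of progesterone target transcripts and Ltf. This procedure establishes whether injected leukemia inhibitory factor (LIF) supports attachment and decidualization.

1. Read the marker record before booking injections. Where progesterone targets are low and Ltf is high, receptivity may arrive late and LIF given at the usual time can miss it. This colony has wild-type values, so the ordinary schedule applies.
2. Inject LIF intraperitoneally on day 4 at the dose validated for the lot. This replaces the missing glandular pulse while the uterus is ready to respond.
3. Give vehicle to other mutants at the same hour, and include wild-type females. These groups show how much implantation occurs unaided and what full rescue should look like.
4. Collect the first set on day 5 after intravenous blue dye, and stain for COX2. The dye marks local vascular leakage, while COX2 around an embryo confirms attachment.
5. Collect the second set on day 6 and measure Bmp2 and Wnt4. Normal site numbers do not guarantee normal decidua. Same-day controls are suitable provided both genotypes attached together.
6. Report rescue only through the last stage examined, because early decidualization does not show that a pregnancy can reach term.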